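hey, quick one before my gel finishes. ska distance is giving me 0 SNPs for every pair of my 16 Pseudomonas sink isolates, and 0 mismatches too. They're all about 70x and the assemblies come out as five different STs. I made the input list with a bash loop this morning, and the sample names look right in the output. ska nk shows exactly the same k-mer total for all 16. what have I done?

Your loop has almost certainly put the same read files on every line, so SKA has compared one isolate with itself under 16 names. The names come from the first column of the list, which is why they look right. Five different STs should give thousands of SNPs and different k-mer totals.

Run `cut -f2,3 input.tsv | sort | uniq -c`, using your list's filename, to tell the two likely causes apart.

1. If one pair of paths appears 16 times, it's the loop. Usually the name updates while the paths use a hardcoded test filename or a variable left over in your shell. Regenerate the list as below.

2. If all 16 pairs differ, they probably lead to the same data through a copying or symlinking slip. Check with `ls -l` and `md5sum` on the R1 files. If the checksums match, point the list at the original reads you used for assembly.

This will make a fresh list once you adjust the suffixes to match yours:

```bash
for r1 in "$PWD"/*_R1.fastq.gz; do
  name=$(basename "$r1" _R1.fastq.gz)
  printf '%s\t%s\t%s\n' "$name" "$r1" "${r1%_R1.fastq.gz}_R2.fastq.gz"
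done > input.tsv
```

Repeat the `cut` check, then run `ska build -f input.tsv -k 31 -o sinks_fixed` and `ska distance sinks_fixed.skf`. The new output name stops you picking up the old file by accident. In `ska nk`, the per-sample counts should now differ and sit near the genome size, roughly 6 to 7 million for P. aeruginosa. Isolates sharing an ST may still be only a few SNPs apart, which is plausible for sinks.

If the reads take some untangling, build from your assemblies instead, with a name and one FASTA path per line. You already know those differ, and it should finish before your gel does.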